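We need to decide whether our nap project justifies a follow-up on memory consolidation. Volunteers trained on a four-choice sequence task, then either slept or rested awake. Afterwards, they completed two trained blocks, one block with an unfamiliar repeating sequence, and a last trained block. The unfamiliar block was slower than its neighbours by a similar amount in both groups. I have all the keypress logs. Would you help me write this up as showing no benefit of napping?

Concluding "no benefit" now could miss a real difference. Nappers might be more disrupted at first yet adapt sooner, leaving similar block averages. Adjustment starts within two or three passes through a new sequence, and a comparable spell of readjustment can slow your final baseline block.

Before comparing groups again, fix a window of two passes, beginning after trial two for second-order sequences. Plot each group's median correct reaction time pass by pass.

Your main outcome is each person's early unfamiliar median minus their median at the end of the preceding trained block. Use that block's matching early window if there are warm-up or rest effects. Next, measure adaptation as the early-to-late drop in the unfamiliar block minus the drop in the preceding block, keeping windows equal. Examine recovery separately. Compare groups on each, with confidence intervals.

Report your original contrast too, and rely on it if both transfer curves are flat, because the suggested window has only slim support from eye movements. Even a larger initial cost would not by itself prove stronger sequence memory.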